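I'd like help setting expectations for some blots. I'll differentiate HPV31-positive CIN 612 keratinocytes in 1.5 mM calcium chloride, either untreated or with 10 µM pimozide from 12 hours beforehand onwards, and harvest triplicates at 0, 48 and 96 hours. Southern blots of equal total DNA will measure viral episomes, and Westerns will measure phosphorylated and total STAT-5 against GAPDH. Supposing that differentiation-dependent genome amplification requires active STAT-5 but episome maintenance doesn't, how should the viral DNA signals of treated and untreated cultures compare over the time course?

I'll start with where the viral DNA comes from. Undifferentiated CIN 612 cells maintain episomes at a fairly steady copy number, and calcium prompts a subset of cells to amplify them. At time zero the treated cells have already had 12 hours of pimozide, but if maintenance doesn't need STAT-5, both arms should start alike.

Could the drug then remove viral DNA by harming its host cells? Pimozide at 10 µM for 108 hours could slow growth or kill some cells. However, detached cells take both viral and cellular DNA with them, and loading equal total DNA makes the readout approximately copies per cell. Calcium also slows proliferation in both arms. To erase a severalfold rise, toxicity would have to remove most amplifying cells selectively or stop them differentiating. Modest growth inhibition wouldn't do that, and heavy death should show as detachment, poor DNA yield and smearing. Since pimozide also affects calcium signalling, an involucrin blot would help attribute the result to STAT-5, though it wouldn't change the prediction.

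Next I follow the DNA through extraction and onto the membrane. Total DNA preparation retains episomes, but nicking can move signal from the supercoiled band into open circular and linear forms. Reading only one band could therefore mislead, whereas summing the episomal forms or linearising with a single cutter accounts for that redistribution. I see no reason for recovery or transfer to favour either arm.

So I expect similar signals at 0 hours, followed by a rise in untreated cultures that is probably visible at 48 hours and clearest at 96, at a rough estimate two- to severalfold. Treated cultures should retain their episomes near the starting level, or rise slightly if inhibition is incomplete, so the gap widens with time. The Westerns should show reduced phosphorylated STAT-5 with pimozide and comparatively little change in total STAT-5 between arms.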